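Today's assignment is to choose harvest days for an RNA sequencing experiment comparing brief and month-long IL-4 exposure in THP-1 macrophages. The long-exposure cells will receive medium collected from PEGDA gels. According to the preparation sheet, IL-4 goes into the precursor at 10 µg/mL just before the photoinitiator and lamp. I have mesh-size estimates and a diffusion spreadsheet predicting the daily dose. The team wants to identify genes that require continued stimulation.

Before picking dates, I need to know that these cells will receive IL-4 at all. The spreadsheet assumes the protein survives polymerisation. At this dilution, detectable release could be a percent or two at best, probably through radical reactions. We could sequence barely stimulated cells and conclude that duration hardly matters.

I will therefore request blank gels, made with 10% PEGDA (4 kDa) plus 5% 3-sulfopropyl acrylate potassium salt so that electrostatic binding spreads delivery over weeks. We will wash them for five days, sterilise them and rinse three times. Only then will they enter IL-4, at 2 µg/mL in five cast volumes, for 24 hours at 37 °C.

A pilot ELISA series on our feeding schedule will tell me the concentration in each collection. I expect it to decline, so I will choose harvests while it still exceeds what our cells need. ELISA cannot establish potency, so I also want late medium to induce CCL18 and CCL22 like concentration-matched fresh IL-4, with blank-gel medium as the baseline. Then I can book sequencing.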